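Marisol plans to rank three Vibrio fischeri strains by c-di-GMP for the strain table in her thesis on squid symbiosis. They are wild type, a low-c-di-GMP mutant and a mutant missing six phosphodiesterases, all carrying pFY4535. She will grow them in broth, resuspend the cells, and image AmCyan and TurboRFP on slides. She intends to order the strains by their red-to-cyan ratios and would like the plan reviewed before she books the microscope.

The plan is sound. One pairing in it does deserve a moment's thought, because the six-phosphodiesterase mutant carrying pFY4535 gives small, diffuse groups in hatchling squid mucus, where its GFP-labeled counterpart forms aggregates. In that setting, morphology has to come from separate animals with a plain label, and the mutant's sensor reading is withheld.

Marisol's cells, however, go from broth to a slide. Her table makes no claim about aggregates in an animal, and ranking resuspended cultures is a job this sensor does well, including for the high mutant. A parallel set of GFP strains would add nothing to her answer. She can proceed as follows.

1. Grow several independent cultures of each strain under the same conditions, with the usual selection for the plasmid. Harvest them at a similar density so that growth stage is comparable.
2. Pellet the cells and resuspend them in the same medium, keeping the interval before imaging consistent.
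3. Choose settings that leave the brightest sample unsaturated in both channels. Hold them fixed while collecting several fields from every slide.
4. Outline cells in the constitutive AmCyan channel. Selecting them in red would favor cells with more c-di-GMP and miss dim cells of the low mutant.
5. Measure a cell-free area in each channel, and calculate (TurboRFP − red background) / (AmCyan − cyan background) for each outline.
6. Summarize the ratios for each culture, and compare strains using the independent cultures as replicates.

She should book the microscope, use the three sensor strains she already has, and enter their order in the table as relative c-di-GMP in resuspended culture.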